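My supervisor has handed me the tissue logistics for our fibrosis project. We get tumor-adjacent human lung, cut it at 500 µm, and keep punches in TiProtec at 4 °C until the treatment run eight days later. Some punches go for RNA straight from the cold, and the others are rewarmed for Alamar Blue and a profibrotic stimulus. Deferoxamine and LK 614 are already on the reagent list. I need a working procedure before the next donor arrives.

The one ingredient choice worth a thought is the pair of iron chelators. They become a liability when lung slices stay cold for three to four weeks and are warmed in that solution, because metabolism can fall severalfold with no warning from live/dead staining. Our punches come out on day eight. Up to two weeks, metabolism and fibrotic responsiveness hold up similarly with or without them, so I'll use the normal supplemented solution. It may also keep expression closer to fresh tissue before rewarming, although the evidence for that is slight.

1. I'll let the new slices recover overnight in culture medium, so that the baseline is not taken straight after cutting.
2. I'll take 4 mm punches and randomly assign those from each slice to our experimental groups, which spreads regional variation evenly.
3. I'll measure baseline Alamar Blue on three punches per donor, alongside tissue-free blanks. I'll also collect fresh RNA, which lets me see how far expression drifts in our hands.
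4. I'll add 100 µM deferoxamine and 20 µM LK 614 to the TiProtec just before use, along with 1% penicillin/streptomycin.
5. I'll leave each punch in 500 µL at 4 °C for the eight days, with no solution changes.
6. On day eight, I'll harvest the RNA punches cold and move the rest to 37 °C for three hours, still in their storage solution.
7. I'll assay three of them with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12, matching the baseline conditions.
8. I'll record each donor's retained activity as 100 × (day-eight signal − blank) / (baseline signal − blank).
9. I'll transfer the remaining punches to culture medium and begin stimulation, with unstimulated controls from the same donor.

The reagent list can stay as it is.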